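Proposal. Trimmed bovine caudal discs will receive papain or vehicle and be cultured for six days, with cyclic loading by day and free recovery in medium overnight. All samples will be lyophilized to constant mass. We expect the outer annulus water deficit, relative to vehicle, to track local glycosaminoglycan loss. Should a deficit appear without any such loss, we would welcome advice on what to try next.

Review. Incomplete drying is the obvious suspect in a puzzling water measurement, but drying to constant mass disposes of it.

My concern is that the deficit is defined against something that the procedure may itself enlarge. When a benchmark grows, whatever is scored against it seems to shrink. Crop spray testing has this problem when a droplet's spread is divided by its diameter before impact. Trapped air enlarges that diameter, and a formulation that wets more leaf can score worse.

Here the benchmark is vehicle outer annulus, which can take up water during unloaded culture. Papain-treated annulus can meanwhile remain near its native level, for reasons unknown. You would record a deficit and hunt for digestion to explain a loss that never occurred. Findings vary between laboratories, so treat this as a possibility to test.

Before raising the dose or changing the assay, add day 0 discs, randomized from the same animals and sampled at dissection after a standard wash. A fresh-versus-vehicle pilot will help set the sample size. Keep outer annulus separate from inner annulus and nucleus, and estimate vehicle minus day 0 and papain minus day 0 alongside your present contrast. If vehicle has risen and the papain interval lies within a margin of day 0 chosen beforehand, report an absence of culture-associated swelling. Reserve "dehydration" for tissue that falls below day 0.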